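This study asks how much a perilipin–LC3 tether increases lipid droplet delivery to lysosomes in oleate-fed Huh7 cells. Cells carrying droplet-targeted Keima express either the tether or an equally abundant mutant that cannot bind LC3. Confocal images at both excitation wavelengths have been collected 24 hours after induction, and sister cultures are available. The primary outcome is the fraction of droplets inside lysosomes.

We will first measure Keima's sensitivity in each arm, identifying delivered droplets by three-dimensional enclosure within tagged LAMP1. Lipid loading can weaken lysosomal acidification, hiding delivery most in the tether arm, even if Keima passes a pH 4.5 clamp.

Using one cutoff, we will calculate the positive fractions of enclosed (s), free (b) and all (p) droplets. The outcome will be (p − b)/(s − b), or direct enclosure counts if s approaches b. Increased surface LAMP1 and medium triglyceride will suggest exocytosis, in which case images understate cumulative delivery.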